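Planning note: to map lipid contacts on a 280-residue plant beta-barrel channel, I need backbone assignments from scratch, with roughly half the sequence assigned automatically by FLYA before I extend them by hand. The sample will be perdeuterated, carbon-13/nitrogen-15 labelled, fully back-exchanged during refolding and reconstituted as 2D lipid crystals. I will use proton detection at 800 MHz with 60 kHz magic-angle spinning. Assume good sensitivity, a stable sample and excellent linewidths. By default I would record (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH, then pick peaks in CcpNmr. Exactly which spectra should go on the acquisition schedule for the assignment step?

My six default spectra give intraresidue and preceding-residue CA, CO and CB shifts for each amide, which is enough in principle. Full back-exchange during refolding means the barrel core will be visible, and perdeuteration makes 60 kHz adequate. Mobile loops may vanish under cross-polarization, but lipid contacts mainly concern the strands. Good sensitivity takes care of the long CB transfers.

What bothers me is that all six spectra are joined through the same two coordinates, amide H and N. I have about 270 amides in roughly 2.5 by 25 ppm. Guessing at linewidths of 0.1 and 0.5 ppm, each peak has on average almost one neighbour within a linewidth, and about a fifth have one within half a linewidth, even before allowing for clustering. For those, I cannot reliably tell which CA belongs with which CO, or which preceding residue goes with which amide. Sequential matching then relies on separately measured carbon shifts, themselves crowded in a protein that is mostly beta strand.

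Could FLYA still reach half? Possibly, but an ambiguous junction every five residues or so leaves short fragments that are hard to place, and I have no earlier assignments to anchor them. Manual extension would face the same ambiguity. Beautiful spectra could therefore leave me stalled, or putting lipid contacts on the wrong strand.

Longer averaging would not remove that overlap, whereas a fourth dimension would remove much of it. Recording CA and CO together lets me match the same carbon pair from its own amide and from the following one. The cost is signal and spectrometer time, which a sensitive, stable sample can bear with non-uniform sampling. I still need the CB pair for residue typing, and the other 3Ds for precise shifts and weaker peaks.

The 3Ds alone carry a substantial risk of falling short, so I will schedule eight spectra: (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH, plus non-uniformly sampled 4D (H)COCANH and 4D (H)(CO)CACONH, all before running FLYA.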